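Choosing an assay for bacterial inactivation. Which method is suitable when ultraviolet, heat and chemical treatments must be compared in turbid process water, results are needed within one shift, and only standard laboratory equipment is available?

I would use a short growth step followed by qPCR, provided you have a cycler and a fast-growing target. It measures ability to multiply, so it applies to all three treatments. PMA qPCR and live/dead stains depend on membrane damage and largely miss UV killing, while direct ATP readings can also stay high after UV.

Neutralize chemicals first, using thiosulfate for chlorine, then dilute samples tenfold in warm nonselective broth. Take aliquots at zero and after four to five hours at the organism's preferred temperature, incubating in the dark to prevent photoreactivation. Extract with an inhibitor removal kit and compare the DNA increase against dilutions of untreated cells in the same water. Include a killed control and an internal amplification control. Allow seven to eight hours overall.

The result is semiquantitative, because injured cells lag and dead-cell DNA hides small numbers of survivors. Check it against plate counts for each treatment initially.

If you need to demonstrate a kill of several logs, or your organisms grow slowly, use plating or most probable number culture and accept a later result. The latter copes well with turbidity. Without a cycler, follow regrowth by ATP if you have a luminometer.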